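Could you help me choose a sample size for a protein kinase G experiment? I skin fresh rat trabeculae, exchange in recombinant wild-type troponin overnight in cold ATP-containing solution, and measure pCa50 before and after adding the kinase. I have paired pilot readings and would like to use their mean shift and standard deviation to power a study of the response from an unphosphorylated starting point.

Repeat the pilot before calculating power. Your troponin I may already average almost one phosphate per molecule, probably helped by tissue kinases working overnight, which could shrink the shift and inflate your sample size.

Once exchange ends, wash away ATP and then EGTA. Incubate for an hour at room temperature in rigor buffer with 1 mM MnCl₂ and 3,000 units/mL lambda phosphatase. Rinse in relaxing solution three times, ten minutes each, and measure immediately. Supporting evidence is sparse, so confirm less than 0.1 mol Pi/mol by Phos-tag. Base your calculation on these new paired differences.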